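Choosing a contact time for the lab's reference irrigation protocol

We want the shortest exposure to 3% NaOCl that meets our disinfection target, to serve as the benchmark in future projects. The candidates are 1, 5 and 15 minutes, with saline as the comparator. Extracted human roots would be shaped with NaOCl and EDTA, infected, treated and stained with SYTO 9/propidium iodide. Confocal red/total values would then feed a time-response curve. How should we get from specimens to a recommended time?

1. Shape every root without NaOCl. Flush with saline between files, clear the smear layer with sonically activated 17% EDTA, and rinse in ultrapure water. This step matters most, because dentin shaped with NaOCl and EDTA gives red fluorescence after staining even if never infected. That lifts the curve and could make an inadequate exposure appear to meet the target.

2. Reserve uninfected roots for all three times and for saline. NaOCl used only as the treatment also produces background in EDTA-prepared roots. Its size is unsettled, so one control cannot stand in for every exposure.

3. Inoculate the other roots as normal, since the revised preparation still supports colonization. Include spares for culture, which measures survival independently of fluorescence.

4. Treat infected and uninfected roots alike. Match volumes, timing and rinses so that the controls reflect what the test dentin experiences.

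5. Image the uninfected roots before and after staining, using the same settings as for infected roots. Compare NaOCl with saline. Extra red before staining points to autofluorescence, whereas extra red only afterward points to dye binding. An unstained control alone would miss the latter.

6. Account for dentin before calculating any ratio. There are no standard criteria, so begin by trying to estimate background from the stained controls for each time and excluding it. Then calculate bacterial red / (bacterial red + green).

7. Culture the spares for any time at which dentin and bacterial signals cannot be separated. A mixed signal cannot show that the target has been reached.

8. Build the curve from bacterial signal only. Adopt the shortest time that meets the target on that basis, using the culture result for any time that imaging leaves unresolved.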